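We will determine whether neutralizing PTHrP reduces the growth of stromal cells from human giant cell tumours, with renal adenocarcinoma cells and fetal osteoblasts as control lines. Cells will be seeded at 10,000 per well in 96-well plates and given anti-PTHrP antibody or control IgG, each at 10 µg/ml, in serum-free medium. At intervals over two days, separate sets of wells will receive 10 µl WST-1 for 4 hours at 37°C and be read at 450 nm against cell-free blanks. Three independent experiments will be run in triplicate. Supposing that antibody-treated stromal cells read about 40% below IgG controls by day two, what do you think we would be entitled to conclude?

WST-1 measures the reduction of a tetrazolium salt by living cells, so the absorbance reflects both how many cells there are and how metabolically active each one is. Since PTHrP is a signalling molecule, blocking it could alter activity per cell as well as cell number.

For that to overturn the reading, the treated wells would have to contain as many viable cells as the controls, with each reducing about 40% less dye. That would be a substantial metabolic suppression with no accompanying effect on growth or survival over two days. Some contribution is possible, but fewer viable cells is the more likely explanation, particularly if the gap widens over the time course. An antibody is also unlikely to interfere chemically with the dye, and the controls contain the same amount of IgG.

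The rest of the comparison is sound. Both groups share the serum-free conditions, and using separate wells at each time avoids repeated exposure to the reagent. If the four-hour incubation brought the denser control wells near the top of the assay's range, it would tend to understate the difference. A 40% reduction is well beyond ordinary well-to-well variation, and should be tested with the three independent experiments as the replicates.

Provided it is consistent across those experiments, you would be entitled to conclude that neutralizing PTHrP reduces the net growth of these stromal cells in serum-free culture, as measured by WST-1. This supports a role for the PTHrP they produce in sustaining the population. Report the effect as a 40% lower viability signal, which may reflect slower division, more death or both. The renal carcinoma cells and osteoblasts, each compared with its own IgG control, will show whether the response extends to those cell types.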